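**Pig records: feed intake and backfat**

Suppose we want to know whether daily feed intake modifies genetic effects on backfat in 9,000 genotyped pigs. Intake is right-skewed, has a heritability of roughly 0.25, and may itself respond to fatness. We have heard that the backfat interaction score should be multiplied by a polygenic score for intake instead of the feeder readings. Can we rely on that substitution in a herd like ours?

With feeder readings in the product, a sizeable effect of backfat on the genetics of intake produces false positives, because the product then contains backfat itself. The substitution holds false positives near 5% with adequate power in simulated continuous traits, given tens of thousands of individuals, exposure heritability around 0.5 and a large interaction. Our smaller herd and skewed, less heritable exposure may not fare as well.

1. Split the animals 80:20, so that weights are learned and tested separately. In the larger set, scan backfat for variant-by-intake effects and intake for additive effects.
2. In the smaller set, fit backfat ~ S_add + intake + S_int + S_int×S_intake + covariates. S_add and S_int are backfat's additive and interaction scores. Intake's additive score, S_intake, lacks the backfat-dependent term.
3. Repeat with the traits exchanged and correct for both tests, since either could be the modifier.
4. Simulate no interaction and each one-way interaction on our genotypes, matching heritabilities, correlation, skew and residual variance. Run both products both ways, because an apparently one-way result could reflect unequal power.
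5. Rely on the substitution if false positives stay near 5% and both directions have useful power. Otherwise, record the direction as undetermined.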